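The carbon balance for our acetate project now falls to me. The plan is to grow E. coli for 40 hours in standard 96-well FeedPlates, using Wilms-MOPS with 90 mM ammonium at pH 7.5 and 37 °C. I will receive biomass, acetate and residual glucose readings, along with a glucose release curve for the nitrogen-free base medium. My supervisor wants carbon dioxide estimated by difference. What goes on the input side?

A release curve comes from letting glucose seep out of the plate's silicone into cell-free liquid, so it describes that particular liquid. For standard plates with cell-free Wilms-MOPS at our pH and temperature, measurable delivery drops by about half once ammonium passes roughly 20 mM. The supplied curve would double my delivery figure, and I would book the excess as carbon dioxide.

I need wells holding 1 mL of complete medium, without cells, plus 0.2 g/L sodium azide (toxic). I'll assay three fresh wells per time point through 40 hours, correct for evaporation, and fit mass = rate × time + burst below 13 mg. Glucose is 40% carbon by mass. Switching to the nearly ammonium-insensitive “high release ++” silicone would mean fitting both constants anew.

I can't be sure cells consume exactly what this assay sees, so the balance will be an estimate. I'll look for near-zero residual glucose and a low oxygen transfer plateau, then enter 0.40 times the complete-medium glucose mass as carbon input.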